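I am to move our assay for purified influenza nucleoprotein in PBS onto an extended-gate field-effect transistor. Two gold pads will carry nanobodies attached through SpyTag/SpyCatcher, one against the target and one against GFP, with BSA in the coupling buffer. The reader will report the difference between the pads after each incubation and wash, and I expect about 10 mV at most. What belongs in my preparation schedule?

I should give both pads a night at 4 °C in 10 nM lysozyme in 1× PBS, after coupling and rinsing. With BSA alone, the anti-GFP pad's potential climbs on meeting unrelated proteins, although they seem to wash away. The transistor passes that change along like any other. Binding drives the sensing pad downward, so the difference would exaggerate binding, and plain PBS runs could never warn me. Lysozyme treatment suppresses the climb while leaving the sensing pad responsive. I'll couple a day early and view each pad's trace before taking the difference.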